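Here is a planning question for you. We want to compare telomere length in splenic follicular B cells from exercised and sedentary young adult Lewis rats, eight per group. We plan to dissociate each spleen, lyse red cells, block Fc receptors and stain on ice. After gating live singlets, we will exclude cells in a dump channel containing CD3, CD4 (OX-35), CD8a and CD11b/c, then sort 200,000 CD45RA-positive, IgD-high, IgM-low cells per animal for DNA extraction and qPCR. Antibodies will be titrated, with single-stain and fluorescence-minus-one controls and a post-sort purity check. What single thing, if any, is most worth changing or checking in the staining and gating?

I first check whether the dump channel would remove cells I want. Rat CD4 is present on monocytes and macrophages as well as T cells, and CD8a on many NK cells, but losing those is helpful. Conventional follicular B cells should be negative for all four dump markers. CD45RA, as recognised by the usual OX-33 clone, is a B cell marker in rats, and IgD-high, IgM-low gating excludes most marginal zone and newly formed B cells.

Then I ask whether exercise could change what falls inside the gate. Training and its associated stress hormones can alter splenic composition, but sorting a fixed number of one subset removes most of that effect. Differences in cell death are handled by the live gate. Activated cells tend to lose IgD, so germinal centre cells, whose telomeres may be lengthened, should be largely excluded from both groups.

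The remaining candidate is maturity. As I recall, young rats have recent marrow emigrants that are already IgD-high and IgM-low but still express CD90, and exercise might change their share. That could argue for adding CD90. However, these cells are separated from mature naive follicular cells by few divisions. Even supposing a 5 percent difference in telomere length, a shift of twenty percentage points in their share would move the mean by only 1 percent. That is well below what telomere qPCR could resolve with eight animals per group, so the extra marker is unlikely to change the result.

Yield is adequate too, since 200,000 diploid cells contain roughly a microgram of DNA, ample after extraction losses. Titration, fluorescence-minus-one controls and the purity check already cover spillover, gate placement and sorting errors.

I see little risk that this staining and gating would create or conceal a detectable telomere difference, and I would go ahead as planned.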